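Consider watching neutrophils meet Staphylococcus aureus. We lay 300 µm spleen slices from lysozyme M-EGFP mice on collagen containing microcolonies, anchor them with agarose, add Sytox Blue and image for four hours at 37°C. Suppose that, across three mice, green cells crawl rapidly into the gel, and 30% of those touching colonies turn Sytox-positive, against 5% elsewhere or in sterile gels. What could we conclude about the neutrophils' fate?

Let's start with who the green cells are. A spleen slice releases plenty of lymphocytes, but they are essentially unlabelled, so we don't score them. Monocytes and macrophages can express the reporter, though neutrophils are generally brighter and crawl much faster into collagen. To explain the rise from 5% to 30%, other green cells would have to make up roughly a quarter of those touching colonies, and nearly all of them would have to die. That is unlikely among bright, rapid migrants, and Ly6G staining could confirm their identity.

Now we ask what turns blue. Sytox stains accessible DNA, including that of dead bacteria and colony matrix, so a cell sitting on a colony could look positive. But a neutrophil nucleus is much larger than a coccus, and we are following cells over time. A nucleus lighting up as its cell stops and loses EGFP is hard to confuse with that background.

Could four hours of illumination, or injury from slicing, be killing them? Cells elsewhere and in sterile gels share those stresses and reach only 5%, so we can't explain a sixfold difference that way.

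We can therefore conclude that neutrophils migrate into the gel and that a substantial minority of those reaching S. aureus colonies lose membrane integrity and die within four hours, about 25 percentage points above background. Sytox positivity alone doesn't tell us whether this is toxin-mediated lysis, NET release or another lytic death, or whether it requires contact rather than very close proximity.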